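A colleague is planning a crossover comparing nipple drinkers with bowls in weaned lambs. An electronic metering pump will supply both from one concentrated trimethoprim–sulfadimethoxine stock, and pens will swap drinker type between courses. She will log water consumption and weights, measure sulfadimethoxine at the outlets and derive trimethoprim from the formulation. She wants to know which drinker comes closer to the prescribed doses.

This analysis could credit both drinkers with trimethoprim that neither supplies. Pumped concentrate can lose most of that drug while delivering nearly the intended sulfadimethoxine. That is established for just one product and installation, but an accurate electronic pump is no reason to assume hers is exempt.

She should quantify both drugs at several nipples and bowls, ahead of every daily renewal and after 1, 4, 8 and 12 hours. Each should be judged against its own target and converted to a dose using consumption and body weight. She should also sample before the second course, since trimethoprim can persist in troughs for days and may do so in bowls.

If it falls short, will a more dilute stock certainly cure it? No, that is only something to try and then reassay. Mixing the product 1:1 with organic diluent does not prevent the loss. Even perfect delivery would probably add little benefit, given how little oral trimethoprim reaches the blood after weaning.

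I would approve the crossover with both assays, or with sulfadimethoxine alone pumped at 10%.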